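Alkali separates the two strands of DNA, and a common sequencing preparation needs them paired. Even so, some alkaline bacterial extracts sequence well after clean-up. Enough usable DNA persists or re-forms, by an unknown route. Knowing that a treatment attacks a material does not tell you whether enough remains to read.

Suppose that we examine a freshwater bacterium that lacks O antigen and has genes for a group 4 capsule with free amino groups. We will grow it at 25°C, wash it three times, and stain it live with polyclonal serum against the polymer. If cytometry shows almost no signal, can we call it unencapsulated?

This plan bypasses a treatment presumed destructive, although detection might tolerate it. Formalin stands where the alkali did, and antibody binding where sequencing did. Unlike avoiding alkali, however, avoiding formalin may itself lose the signal. A similar capsule on deep-rough cells stains strongly when fixed but can stain feebly when live, probably because it sheds unless its amino groups are cross-linked. That is only a suspicion for this isolate, but weak live staining alone cannot establish absence.

1. Split several cultures, keeping half for live staining.
2. Pellet the remainder gently, once, and resuspend unwashed at 2 × 10^7 cells/mL in PBS with 0.5% formalin.
3. Agitate overnight at room temperature, then wash and stain.
4. Include a known producer, a polymer-negative strain and preimmune serum under both treatments.
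5. If fixation reveals specific staining, score the isolate as polymer-positive and fix first thereafter.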